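Tiny DNA spheres can be tethered to a cell with cholesterol anchors. Pretreat the cell with a drug against endocytosis, and fewer get inside. But fewer stick to the surface too, for unknown reasons, so the inside count can exaggerate the block on entry. Subtracting treated from untreated charges all of a drug's effects to one process.

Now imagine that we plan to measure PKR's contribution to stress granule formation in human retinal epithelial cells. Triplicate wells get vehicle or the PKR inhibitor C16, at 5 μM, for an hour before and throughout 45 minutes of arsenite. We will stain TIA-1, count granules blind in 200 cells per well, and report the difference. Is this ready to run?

We have another subtraction resting on one pretreatment. Our granule count corresponds to the spheres inside, and kinase signalling to entry. What corresponds to sticking, the step nobody measured? It is the cytoplasm's readiness to condense its mRNA. If C16 lowers that, we will overestimate PKR's contribution.

In rat kidney epithelial cells, this pretreatment nearly abolishes granules without reducing eIF2α phosphorylation, the signal these kinases deliver. Like actinomycin D, it sends nuclear HuR and TIA-1 into the cytoplasm, which may keep mRNA dissolved. For retinal cells this is only a suspicion, but it is enough to amend the plan.

Stain HuR after drug alone and after drug plus arsenite, and compare its nuclear to cytoplasmic ratio with vehicle. Score granules with endogenous YB-1, since the TIA-1 background may shift, and blot for phosphorylated eIF2α. Unlike surface binding, HuR is only an indicator, so you cannot use it to correct the count. If it moves and granules vanish while phosphorylation holds, test PKR by genetic depletion.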